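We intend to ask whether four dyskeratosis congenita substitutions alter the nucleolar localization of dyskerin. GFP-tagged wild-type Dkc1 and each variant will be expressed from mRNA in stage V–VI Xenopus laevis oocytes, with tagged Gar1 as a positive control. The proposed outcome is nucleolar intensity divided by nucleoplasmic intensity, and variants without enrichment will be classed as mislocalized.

The comparison will be moved to embryos, where practical experience shows that tagged Dkc1 accumulates in nucleoli. In full-grown oocytes, even wild-type Dkc1 is expected to be nuclear without detectable nucleolar enrichment, so harmless variants would be classed as defective. Gar1 does accumulate there and would give false reassurance.

We will start with 100–500 pg of mRNA at the one- or two-cell stage, include a fibrillarin marker, and image after gastrulation. Each variant will be scored against wild-type Dkc1 accumulating in sibling embryos at the same dose.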